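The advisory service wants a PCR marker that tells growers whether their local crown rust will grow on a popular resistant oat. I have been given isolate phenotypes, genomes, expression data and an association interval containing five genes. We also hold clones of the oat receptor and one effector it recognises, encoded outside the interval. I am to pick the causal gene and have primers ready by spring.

What should a positive PCR mean? If the interval encodes a recognised effector, its active allele means the oat is protected. If it encodes a suppressor, its active allele means the opposite. Mapping cannot decide this, since an effector shared by every isolate leaves no association. I'll check whether colonising isolates still express ours intact.

Pairing candidates with the receptor would leave a suppressor looking inert, so my first oat protoplast plate needs more. I'll measure viability reporter signal for receptor alone (B), receptor with effector (D), and both with each candidate allele (S). Alongside go receptor with each allele and receptor-free controls. Effector dose stays fixed, with neutral DNA filling the gaps.

Provided D falls clearly below B, I'll calculate (S − D)/(B − D) within each preparation. Rescue by only the colonising allele, with baselines unchanged, makes that allele my marker target. Receptor-dependent killing by only the blocked allele means ordinary recognition.

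Primers can wait until the tested alleles predict the panel's phenotypes. Growers' reports will list any other variant as untested.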